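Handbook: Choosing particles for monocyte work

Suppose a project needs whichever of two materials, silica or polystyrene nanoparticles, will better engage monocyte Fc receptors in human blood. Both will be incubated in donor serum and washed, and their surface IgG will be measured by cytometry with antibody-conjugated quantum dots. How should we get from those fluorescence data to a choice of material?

1. Titrate the probe in both buffer and 50% IgG-depleted serum. Buffer alone overpredicts binding on these materials, with serum giving only about 5–20% as much signal.
2. Compare unwashed plateaus against probe-only blanks. Match each material's concentration across media, because events sum many particles.
3. If signal falls, apply serum only before labelling, then separately only afterwards. These check for epitope loss or coverage, and for optical interference or probe loss. Two normal readings mean serum hinders binding.
4. Choose the material by measuring receptor binding directly in serum, since neither staining value establishes it.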